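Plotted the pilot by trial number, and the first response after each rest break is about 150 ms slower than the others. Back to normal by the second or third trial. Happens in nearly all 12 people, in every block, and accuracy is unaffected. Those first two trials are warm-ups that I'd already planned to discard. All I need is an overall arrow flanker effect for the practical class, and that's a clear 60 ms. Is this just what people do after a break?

Yes, that's normal, and it's often called a restart cost. After a pause, people take a trial or two to get the response rules back in mind and settle into the rhythm of the task. A slowing of 150 ms that clears quickly and leaves accuracy alone fits that well.

Discard the two warm-up trials in each block as planned, and calculate the flanker effect from the remaining correct trials. Your 60 ms is a typical size for arrows, so the task is ready for the class. Keep the trial number plot, too, as it's a nice way to show students why experiments have warm-up trials.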